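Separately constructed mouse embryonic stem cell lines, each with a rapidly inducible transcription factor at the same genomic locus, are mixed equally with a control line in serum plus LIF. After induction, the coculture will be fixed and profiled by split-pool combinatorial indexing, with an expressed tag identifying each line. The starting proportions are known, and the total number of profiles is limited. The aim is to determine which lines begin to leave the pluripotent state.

Indexing samples whatever cells are present at fixation, so begin with their numbers. Let controls grow as C(t) = C(0) × exp(r × t), where r is the division rate minus the death rate. A line with net growth deficit Δr grows as N(t) = N(0) × exp((r − Δr) × t). Dividing gives

N(t)/C(t) = [N(0)/C(0)] × exp(−Δr × t).

An inert factor has Δr near zero. A potent one slows division and increases death, making Δr large. Losing one doubling per day means Δr = ln 2 per day, which leaves half the starting ratio at 24 hours and an eighth at 72.

The expression signal, meanwhile, appears within 12–24 hours for potent factors despite LIF. Allowing several days for differentiation thus costs their cells exponentially after they have already become recognizable. Changing the profiling instrument cannot restore them.

It follows that the main sample should be fixed at about 24 hours, with an optional 72-hour sample for slower factors. Constant Δr is an approximation, and the timing has limited support across backgrounds. Verify it by following markers, counts, and death in a few strong and weak lines at 12, 24, 48, and 72 hours.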